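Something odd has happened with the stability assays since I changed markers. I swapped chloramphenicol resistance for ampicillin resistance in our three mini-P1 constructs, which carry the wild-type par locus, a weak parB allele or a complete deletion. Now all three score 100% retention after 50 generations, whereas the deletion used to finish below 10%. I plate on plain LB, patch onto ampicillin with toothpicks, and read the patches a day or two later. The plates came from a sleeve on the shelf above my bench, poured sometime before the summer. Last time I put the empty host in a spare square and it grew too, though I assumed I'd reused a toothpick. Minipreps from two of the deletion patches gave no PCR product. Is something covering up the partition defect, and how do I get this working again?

Your ampicillin plates have almost certainly gone off. Ampicillin doesn't survive months at room temperature, and both the growth of the empty host and the PCR-negative patches suggest that plasmid-free cells are being scored as resistant.

1. Discard the sleeve and pour plates with 100 µg/ml ampicillin or, preferably, the more stable carbenicillin. Add fresh stock once the agar is about 55 °C, store at 4 °C and use within a few weeks.
2. Streak empty host and a known carrier on a new plate and one saved old plate. Host growth on only the old one confirms the cause overnight. If it grows on both, go back to the frozen host stock and check that it is sensitive.
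3. Restreak or retransform all three constructs on fresh plates and verify them, since anything selected on that sleeve may never have carried a plasmid.
4. Repeat with light, well-spaced patches and read at about 16 hours. Beta-lactamase from resistant patches destroys nearby drug, so sensitive neighbours can grow by day two even on good plates.
5. Include empty host on every plate, and score generation zero to confirm that you start near 100%.

The deletion should drop back to around 10% or below. If host patches still grow beside resistant ones, try 200 µg/ml carbenicillin or return to chloramphenicol.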